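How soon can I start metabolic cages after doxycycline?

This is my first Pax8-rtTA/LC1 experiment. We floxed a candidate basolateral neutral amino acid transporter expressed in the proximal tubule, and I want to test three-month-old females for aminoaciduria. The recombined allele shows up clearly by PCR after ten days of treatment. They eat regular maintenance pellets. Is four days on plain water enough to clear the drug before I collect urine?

The wait you need to plan for is loss of the protein. Tubular cells persist, and a stable transporter can remain at well over half its normal level in cortex two weeks after induction starts. You could get normal urine from a perfectly recombined mouse.

Give both genotypes 2 mg/mL doxycycline in 2% sucrose for days 0–10, boost on days 28–30, habituate on days 32–34 and collect on days 35–36. Replace the pellets by day 28 with two isocaloric diets, 18% and 40% casein, in age-matched groups. Reserve capacity can cope with an ordinary load, so the defect may only become obvious on high protein. Assay all the urinary amino acids.

Then blot membranes from those animals' cortex and medulla separately. Cortex matters most here and can clear more slowly. Its normalized signal should be about a tenth of control, which neither PCR nor qPCR can establish.

The schedule comes from a single transporter, so test yours at around two, four and five weeks, and keep a backup booking.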